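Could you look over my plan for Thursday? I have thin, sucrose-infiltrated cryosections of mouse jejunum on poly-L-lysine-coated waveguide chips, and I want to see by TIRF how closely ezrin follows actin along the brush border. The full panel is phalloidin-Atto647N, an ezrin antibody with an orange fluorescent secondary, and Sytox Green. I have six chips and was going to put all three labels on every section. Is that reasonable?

Yes, put all three on each section. The combination to worry about on these chips is phalloidin with a CellMask membrane dye, which leaves dense bright deposits of actin label and calls for separate sections. Your panel contains no membrane dye. Phalloidin combines cleanly with antibodies and nuclear stains, and there is no reason to replace Atto647N. Your question also needs both signals in one section, since neighboring sections cannot show fine colocalization.

1. Wash three times for 10 minutes in PBS at 37 °C, because leftover sucrose-methylcellulose masks binding sites.
2. Carry out your normal ezrin immunolabeling, keeping one chip as a control without primary antibody.
3. Apply phalloidin at about 1:100 in PBS for 15 minutes at room temperature, then wash twice for 5 minutes.
4. Add Sytox Green at 1:500 for 10 minutes, wash twice more and mount.
5. Image all the chips with matching settings.

Make the usual checks that the channels are aligned and that actin traces the brush border, then analyze the overlap as you intended.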